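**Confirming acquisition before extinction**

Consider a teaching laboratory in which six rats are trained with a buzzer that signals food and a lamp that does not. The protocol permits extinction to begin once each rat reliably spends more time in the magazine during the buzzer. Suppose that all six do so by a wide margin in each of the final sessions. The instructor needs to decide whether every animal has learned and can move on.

Use the planned time score. For each rat and session, divide the seconds spent in the magazine during each cue, before any food arrives, by that cue's total duration. Multiply by 100, subtract the lamp value from the buzzer value, and record the result against the protocol's criterion.

The choice of measure becomes a concern when an animal appears not to discriminate. Some rats express a food discrimination in entries or latency and scarcely at all in time, so a flat time score can conceal learning. The choice also matters when groups are compared, because a lower score alone does not distinguish weaker learning from another manner of responding.

Here, every rat already shows a large, consistent difference in the measure chosen beforehand, and nobody is being ranked. There is no apparent nonlearner for another measure to recover. Entries and latency can go in the record, but a flat result in either would not undo the evidence from time, and a combined index would add nothing to the decision. Mark all six as trained and begin extinction.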